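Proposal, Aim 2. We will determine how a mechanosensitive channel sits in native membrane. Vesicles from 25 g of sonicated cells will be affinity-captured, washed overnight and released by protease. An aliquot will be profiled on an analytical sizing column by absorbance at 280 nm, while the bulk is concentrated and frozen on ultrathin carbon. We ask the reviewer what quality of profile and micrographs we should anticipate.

Review. The sample will be judged by one signal and used for another. When a purity measurement exaggerates the wanted component, the remainder looks negligible, although it may matter a great deal to the final experiment.

Vesicles scatter light, which inflates their absorbance, so I would anticipate a dominant void peak with little after it. The micrographs may nevertheless be murky, probably because residual proteins, protease and fragments contribute background. The applicants would then have a reassuring trace, stalled processing, and reason to blame the microscope or the channel.

I recommend sending the whole preparation through size exclusion and making grids from the void peak. Affinity capture and washing can leave vesicles that image poorly, and this step can greatly improve both contrast and distribution without resolving one vesicle from another. Specifically, concentrate to 0.5 ml, clarify at 10,000g for 2 minutes, and use a Superose 6 Increase 10/300 in elution buffer. Pool at roughly 8.5–9 ml, reduce to about 30 µl and freeze promptly. Losses are not well documented, so keep the later fractions, where very small vesicles may run. Drop the column only if micrographs of direct eluate, matched for vesicle concentration and ice, prove equally good.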